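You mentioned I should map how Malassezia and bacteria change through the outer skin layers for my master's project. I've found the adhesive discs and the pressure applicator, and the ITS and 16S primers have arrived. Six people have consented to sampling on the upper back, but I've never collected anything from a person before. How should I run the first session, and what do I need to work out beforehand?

Treat the first session as a pilot on one person, and take those samples through to PCR before booking the other five. You mainly need to learn how deep you can go before the signal matches a blank disc. Bacteria live mostly in the outer layers, and on the upper buttock their DNA can be undetectable by about 15 strips, so pencil in disc 10 as your deepest bacterial sample. That limit doesn't hold everywhere, so check it on the back, and find the limit for Malassezia separately.

Beforehand, settle these points:

- Check that your ethics approval covers the number of strips and any practice, and ask about adhesive allergy, skin conditions and recent antibiotics or antifungals, including dandruff shampoo.
- Ask participants not to wash or apply products to their back for 24 hours.
- Choose an extraction with bead beating, because Malassezia has a tough wall, and test both primer pairs on positive controls.
- Label the tubes and rehearse getting a disc into one, adhesive side inward, as this is the fiddliest part.

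Allow an hour, somewhere private, ideally with a helper:

- Explain the procedure, reconfirm consent and seat the person leaning forward. Mild pinkness afterwards is normal.
- Wear gloves and a mask, choose clear skin beside the shoulder blade, and don't disinfect it.
- Place the first disc and mark its edges so that every disc lands on the same spot.
- Press for ten seconds, then peel in one smooth movement with sterile forceps, using a clean pair each time.
- Take up to 20 discs into separate tubes, stopping early for pain, glistening or bleeding.
- Expose two unused discs to the air as blanks, keep everything on ice, and freeze promptly at minus 80°C.

Extract discs 1, 2, 5, 10, 15 and 20 first, alongside the blanks and an extraction control. Use qPCR with standard curves, because sequencing alone gives proportions, and remember that general ITS primers count other fungi too. If deep discs are too weak, pool neighbouring ones in the same groups for everyone. Map composition only where the signal is reliably above the blanks, or contaminants can pass for a deep community. Disc number is only approximate depth, so measure the protein removed on an adjacent series if you can.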